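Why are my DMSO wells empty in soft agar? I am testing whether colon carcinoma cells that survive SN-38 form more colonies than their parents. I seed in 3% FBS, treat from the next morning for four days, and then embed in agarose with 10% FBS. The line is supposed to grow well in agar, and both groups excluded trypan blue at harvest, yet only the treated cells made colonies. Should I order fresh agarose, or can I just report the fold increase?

Before doing either, add untreated cells grown in 10% FBS from seeding. Several days in low serum can leave a competent line almost unable to form colonies, and full serum in the gel may not rescue it. Your DMSO cells match the treatment conditions, but they could make a preserved ability look new. Keep them, though, because a full-serum control alone could hide the drug's effect.

Here is how I would repeat it.

1. Set up DMSO and SN-38 in both 3% and 10% FBS. The minimum is your existing pair plus untreated cells in 10%.
2. Match each pair's serum history, including attachment and recovery, since a spell in full serum might shift the baseline.
3. Pilot untreated cells from both precultures to choose density and imaging settings.
4. Harvest everything identically into 10% FBS, count each sample three times, and plate equal viable numbers in triplicate. For 96-well plates, try 5,000 cells in 100 µL of 0.35% low-melting agarose over 50 µL of 1% agarose, both with 10% FBS.
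5. Keep the large, granular survivors, which can do well in agar despite growing poorly on plastic.
6. Score after 10 to 20 days. Divide colonies by viable cells plated, then subtract DMSO efficiency from treated efficiency within each serum level. Fold changes are unstable near zero.

Read the full-serum untreated wells first. If they grow and viable low-serum controls do not, your agarose is fine and preculture suppressed the baseline. If neither grows, check viability, the gel, and the line's competence. Survivors that beat only the low-serum control show increased growth under that condition, whereas an increase at both serum levels supports a broader gain.

The evidence for this suppression is qualitative and limited to one line. If your pilot shows no serum dependence, the matched pair is enough.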